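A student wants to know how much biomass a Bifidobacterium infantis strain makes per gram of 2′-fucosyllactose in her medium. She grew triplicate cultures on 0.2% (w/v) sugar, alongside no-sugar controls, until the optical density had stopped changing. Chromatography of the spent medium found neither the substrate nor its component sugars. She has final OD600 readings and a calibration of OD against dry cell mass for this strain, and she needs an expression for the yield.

Within the calibrated range, dry mass per litre equals k × OD, where k is the calibration slope. The base medium supports some growth, so the biomass attributable to sugar is k × (OD with sugar − OD without).

With abundant oligosaccharide, around 2%, final biomass can fall below its peak, and grading a strain requires a concentration series. Here the supply was only 2 g/L and was exhausted, so growth did not stall amid excess sugar. Consumption equals supply, and the ordinary calculation gives her yield under these conditions:

Yield = k × (OD with sugar − OD without) / (2 g/L).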